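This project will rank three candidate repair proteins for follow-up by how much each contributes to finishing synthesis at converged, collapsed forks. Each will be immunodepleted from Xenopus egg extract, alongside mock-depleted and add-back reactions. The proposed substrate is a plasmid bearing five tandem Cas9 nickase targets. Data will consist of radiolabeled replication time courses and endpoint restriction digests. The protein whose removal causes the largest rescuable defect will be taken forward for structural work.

The ranking requires measurable repair in mock-depleted extract. Five Cas9 targets can hold even that reaction at baseline, so an essential protein could appear dispensable. Retained Cas9 may be responsible, but this is unconfirmed. Because our question does not require Cas9, we will change substrates.

Five Nb.BsmI sites on one strand will alternate with six tet operators in a 23 bp repeat. After nicking and gel purification, circles will receive Tet repressor for one hour before entering repressor-supplemented extract. Every condition will have a repressor-free control.

Early linear and circular monomers, L and C, will give f = 2L/(L + C) for each condition. Its baseline will be B = 1 − f/2, corrected for replication efficiency. Two-hour products will be extracted with phenol–chloroform to retain large species, then digested. The spanning signal S, including slightly shortened products, will be normalized to a backbone fragment and the matched control.

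We will rank candidates by the rescuable decrease in (S − B)/(1 − B), provided that mock-depleted reactions clearly exceed B. This score measures completion and does not establish fidelity.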